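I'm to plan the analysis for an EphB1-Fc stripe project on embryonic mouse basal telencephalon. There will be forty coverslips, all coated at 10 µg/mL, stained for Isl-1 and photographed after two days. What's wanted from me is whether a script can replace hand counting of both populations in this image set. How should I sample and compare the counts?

One routine dose for two cell types makes me pause, since a test tuned to the stronger response can flatten the weaker. Yeast with partly restored chitin can likewise look fully resistant to a dye that stops strongly restored strains. Here, striatal neurons will probably lie evenly, although they would gather on 50 µg/mL stripes.

But that only misleads someone who takes their distribution as a verdict on what they can sense. I'm comparing two counts of the same pictures. A soma has the same position for the script as for me, whether or not the cue held it there.

The coating stays at 10 µg/mL. I'll draw random fields from every coverslip, count them blind to the script's output, and compare on-stripe and off-stripe totals for each population against a tolerance agreed beforehand.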